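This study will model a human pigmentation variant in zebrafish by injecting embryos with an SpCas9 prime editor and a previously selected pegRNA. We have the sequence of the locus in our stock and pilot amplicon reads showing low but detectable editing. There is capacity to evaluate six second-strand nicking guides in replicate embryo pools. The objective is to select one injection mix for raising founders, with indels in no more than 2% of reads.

Candidates will be drawn from the edited sequence, on the strand opposite the pegRNA protospacer, accepting 20-base targets with either NGG or NAG PAMs. An NGG-only search often leaves just guides that also nick unedited DNA and so promote indels, whereas weak recognition of NAG can suffice for an edit-dependent nick.

A guide will be classed as PE3b when the variant changes its protospacer or creates its PAM, with no minimum nick spacing. These guides will receive the first slots, with priority for new PAMs and edits within about ten bases of the PAM. NGG will break ties, and NAG-to-NGG changes will count as only partly selective. NGG guides nicking 40–100 bases away will fill any remaining slots.

Every batch will include uninjected and pegRNA-only pools. Correction will equal (treated − uninjected)/(1 − uninjected), using correct, indel-free read fractions. Because NAG activity is sparsely documented and inactive guides appear clean, eligibility requires both improvement over the pegRNA alone and indels within 2%. We will select the eligible guide with the highest correction-to-indel ratio, or inject without one if none is eligible.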